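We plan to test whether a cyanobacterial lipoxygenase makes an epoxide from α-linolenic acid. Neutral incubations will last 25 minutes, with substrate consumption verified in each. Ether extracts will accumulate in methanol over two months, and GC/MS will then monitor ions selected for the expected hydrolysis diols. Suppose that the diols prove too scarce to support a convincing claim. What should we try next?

Inactive enzyme is the obvious suspect, but verified substrate consumption would exclude it. More telling is the assumption that extraction fixes the sample's composition for two months. A step that ends the intended reaction may leave reactive material behind, which then forms products on its own schedule. Protein chemists encounter this with SpyCatcher and SpyTag, two partners that apparently go on joining in stored samples despite having been boiled in detergent.

Here, any epoxide that escapes hydrolysis sits in a solvent able to attack it. Its products could be missed by a method tuned to diols, making the enzyme seem a poor epoxide producer.

Leukotriene A4's lifetime of seconds is a misleading guide. In another enzyme system, some 15,16-epoxytriene apparently persists through half an hour in neutral lysate and ether extraction, then slowly reacts with storage methanol to give equal amounts of two 9-methoxy-16-hydroxy acids. Our enzyme may behave similarly, but this needs checking.

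First rerun the extracts in full-scan mode, seeking two compounds of mass 410 as silylated methyl esters, compared with 468 for the diols. Then divide a new extract between prompt analysis, methanol storage and storage in dry acetonitrile at −80°C under argon. If epoxide survives, the pair should grow in methanol alone. In that event, report the adducts as solvent artifacts and add them to the hydrolysis diols when estimating epoxide formation.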